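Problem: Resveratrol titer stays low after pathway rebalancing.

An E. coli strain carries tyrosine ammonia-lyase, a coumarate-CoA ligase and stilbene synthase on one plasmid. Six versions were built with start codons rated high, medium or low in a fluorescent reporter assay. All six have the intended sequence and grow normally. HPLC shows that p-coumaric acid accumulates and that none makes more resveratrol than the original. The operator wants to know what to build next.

Likely cause: The six designs may never have produced the intended enzyme ratios. Reporter ratings can be severalfold too high or too low for another gene, and even canonical starts can trade places. Keeping the upstream sequence constant does not prevent this.

Remedy: Find the codons by screening within the pathway.

1. Examine each gene's beginning for additional in-frame starts that could bypass your edit.
2. Amplify all three genes with fully randomized start codons and join them by Golden Gate assembly. Confirm even base representation in the pool.
3. Plan to sample the 262,144 combinations. For an acceptable fraction f, n clones succeed with probability 1 − (1 − f)^n, so an assumed 1% requires about 300 for 95%. Many may be inactive, so use a cheap prescreen if one is available.
4. Measure resveratrol, p-coumaric acid and biomass alongside the original. Persistent p-coumaric acid suggests limitation at the ligase or beyond.
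5. Sequence, rebuild and reassay the top producers, including those without canonical starts.

If HPLC time is scarce, compare the standard start and its nine single-base variants on the ligase itself.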